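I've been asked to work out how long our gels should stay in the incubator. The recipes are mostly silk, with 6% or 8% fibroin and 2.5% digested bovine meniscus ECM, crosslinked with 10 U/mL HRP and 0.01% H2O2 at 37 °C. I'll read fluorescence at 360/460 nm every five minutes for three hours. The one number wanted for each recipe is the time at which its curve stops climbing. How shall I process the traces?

Meniscus ECM on its own loses fluorescence for roughly ten minutes after both reagents go in, so the choice of zero would matter if I were measuring its rise or adding up component curves. But I only need plateau times, in blends dominated by silk. Those come from the slope, and subtracting a different constant leaves every slope unchanged. I'll subtract each well's first reading as usual, calculate the change between successive readings, and report when it settles near zero, applying the same cutoff to both recipes.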